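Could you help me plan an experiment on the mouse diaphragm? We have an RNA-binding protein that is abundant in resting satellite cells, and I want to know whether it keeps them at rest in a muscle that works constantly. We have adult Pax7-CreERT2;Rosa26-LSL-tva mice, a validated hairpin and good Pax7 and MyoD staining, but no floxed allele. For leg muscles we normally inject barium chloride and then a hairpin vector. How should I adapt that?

RCAS prefers dividing cells, yet repeated intravenous doses can label enough TVA-expressing satellite cells in uninjured muscle to score a knockdown. So drop the barium chloride, which would activate the cells you want to study at rest.

Give tamoxifen and wait three days. Then inject concentrated RCASBP(A), carrying CMV-mCherry and your U6-driven hairpin, into the tail vein on three consecutive days. Give littermates a scrambled version. Confirm in a few animals at 72 hours that fibers are unlabeled, and harvest the rest three weeks after the last dose, fixing immediately.

Image mCherry and laminin with Pax7 or MyoD. Labeled single cells in controls should be over 95% Pax7+ and under 5% MyoD+. For each mouse, also divide labeled fibers by labeled single cells across whole sections. Increases in this ratio and in MyoD indicate lost quiescence among labeled cells.

Results vary between labs, and diaphragm may behave differently. First measure what fraction of its Pax7+ cells you label, including TVA-negative mice for background and EdU during dosing to reveal any bias toward dividing cells.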